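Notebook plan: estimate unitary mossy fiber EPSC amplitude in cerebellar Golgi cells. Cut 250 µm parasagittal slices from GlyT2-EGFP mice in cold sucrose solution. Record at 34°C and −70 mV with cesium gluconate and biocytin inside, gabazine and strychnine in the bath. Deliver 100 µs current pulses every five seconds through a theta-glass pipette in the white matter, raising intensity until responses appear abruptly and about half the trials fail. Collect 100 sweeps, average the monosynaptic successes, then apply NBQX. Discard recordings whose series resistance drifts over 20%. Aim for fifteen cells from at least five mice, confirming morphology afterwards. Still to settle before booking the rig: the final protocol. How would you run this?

Averaging successes gives a unitary amplitude only if each success represents the same single axon, so the main issue is what distinguishes those sweeps from the failures.

White matter stimulation can also excite Golgi cells indirectly through granule cells, particularly with inhibition blocked. Those responses arrive later and with more jitter, so restricting analysis to monosynaptic events should protect the early peak. Climbing fiber spillover and currents passing through gap junctions from neighbouring Golgi cells should be slower than a direct mossy fiber EPSC. NBQX cannot distinguish these routes, but it does separate the synaptic response from the stimulus artifact and direct excitation.

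Voltage clamp will filter fast currents at 34°C, even when series resistance is stable. Mossy fibers contact the soma and basal dendrites, however, which limits cable attenuation, and the result is conventionally understood as a somatically recorded amplitude. At −70 mV, NMDA receptors contribute little to the peak, and five seconds between pulses should allow substantial recovery from short-term plasticity.

The failure criterion is less secure. Half the trials could fail because one axon is at threshold, because release is unreliable, or because several axons are each firing occasionally. Abrupt onset favours a single fiber but does not exclude a second with a similar threshold in a densely packed tract. For example, two equal, independent fibers each firing on about 30% of trials would give roughly half failures and inflate the mean success by roughly a fifth. That error would not average away across cells.

I would run the protocol as written with one precaution: test a few slightly higher intensities in each cell, and accept inputs whose success amplitude stays level, even as failures decline. With that plateau, the risk of recruiting multiple fibers is fairly low, and the average should reasonably estimate the unitary EPSC on successful trials.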